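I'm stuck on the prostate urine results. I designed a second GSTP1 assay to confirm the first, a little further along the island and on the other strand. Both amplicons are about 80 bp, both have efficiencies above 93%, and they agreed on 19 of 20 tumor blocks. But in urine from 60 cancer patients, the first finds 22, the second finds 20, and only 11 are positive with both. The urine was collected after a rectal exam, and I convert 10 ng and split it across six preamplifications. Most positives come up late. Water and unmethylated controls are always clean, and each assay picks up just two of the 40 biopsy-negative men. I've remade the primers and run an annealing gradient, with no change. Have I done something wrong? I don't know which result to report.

I doubt you've done anything wrong. Both assays are probably sampling just a few methylated molecules, and different ones, since fragmentation separates the regions and conversion separates the strands. Ten nanograms is about 3,000 genome copies, so if half survive conversion, each preamplification gets roughly 250. At 0.2% tumor DNA, plausible even after a rectal exam, that is half a methylated copy per tube. This fits the late positives and the agreement in tumor blocks, and new primers can't fix it.

Independent assays would find 22 + 20 − (22 × 20)/60, or about 35 patients between them. Shared tumor shedding usually lowers that modestly, so your 31 is unsurprising. Rather than requiring confirmation, run both and call GSTP1 positive if either amplifies, keeping the stronger signal and counting it once in any panel. False positives accumulate too, but nine extra cancers for at most two extra controls looks worthwhile.

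Report both: 22 of 60 (37%) and 20 of 60 (33%), each with 95% specificity, and the overlap of 11. Then give the either-positive result, 31 of 60 (52%), with its specificity of 90 to 95% depending on whether the positive controls overlap. Label it exploratory for now, and prespecify it for new patients.

To check the cause, run each assay twice on fresh conversions from about a dozen urines, including discordant ones. Repeat from before preamplification, or you will just remeasure the same molecules. If each assay disagrees with itself as often as with the other, it's sampling. Consistent differences would suggest patchy methylation or shorter usable template at one site.

More input should also help. Convert 50 to 100 ng if you can, extracting more urine if needed, and preamplify both targets together in one or two tubes after checking that they multiplex well. Droplet digital PCR is an alternative that gives you copy counts.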